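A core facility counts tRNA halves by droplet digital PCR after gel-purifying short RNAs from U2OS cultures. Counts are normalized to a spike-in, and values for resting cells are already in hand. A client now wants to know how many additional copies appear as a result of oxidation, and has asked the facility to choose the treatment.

Each counted half comes from a cut that stayed open, so approximately:

halves ∝ cuts × fraction left unrepaired.

RNase release from the inhibitor RNH1 raises the first factor. Oxidative inhibition of RTCB, the probable repair ligase, raises the second. Arsenite affects only the first, peroxide only the second, and menadione both.

Therefore, apply 100 µM menadione for 2 hours, with and without 5 mM N-acetylcysteine, and subtract matched controls. This antioxidant eliminates menadione's effect but spares arsenite's, making arsenite poor evidence for oxidation. Findings vary between laboratories, so test rescue yourself, also using a non-thiol antioxidant.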